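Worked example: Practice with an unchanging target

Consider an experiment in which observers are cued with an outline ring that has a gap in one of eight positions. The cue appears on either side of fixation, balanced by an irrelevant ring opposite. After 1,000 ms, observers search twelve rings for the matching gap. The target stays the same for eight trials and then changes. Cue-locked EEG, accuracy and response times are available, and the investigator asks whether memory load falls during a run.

The choice of late measure depends on the cue. When cues are photographs of objects, the late window can contain a frontocentral negative slow wave, whose reduction raises voltage and can be mistaken for increasing effort. Here every cue is a gapped ring. For such simple shapes, conventional scoring of the late positive component (LPC) is appropriate, and the analysis proceeds as usual.

1. Reference the recordings to averaged mastoids and subtract the mean of the 200 ms preceding the cue. Combine left and right targets.

2. Average over repetitions, view Fz, Cz and Pz, and map 475–700 ms. Use this routine inspection to locate the expected centroparietal positivity and fix the electrodes before looking at condition differences.

3. Calculate each observer's mean voltage at those electrodes over 475–700 ms for every position in the run. Keep earlier deflections out of this measurement.

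4. Submit the values to a repeated-measures ANOVA with the Greenhouse–Geisser correction. Retain the first and second presentations as distinct levels, and group later ones if the averages are noisy.

5. Express the effect as the mean of later presentations minus the first. A negative value indicates a smaller LPC, which is conventionally read as reduced memory load or anticipated effort.

6. Compare the outcome with speed, accuracy and contralateral delay activity. Obtain the last by subtracting ipsilateral from contralateral voltage at PO7/8 and P7/8 between 300 and 1000 ms, an interval that follows the N2pc and ends as search begins. A flat frontal P170 would not overturn the result, because that component does not always respond to repetition.

If the LPC and delay activity both decline while performance holds or improves, the investigator can report that the findings are consistent with a lighter demand on working memory as the target repeats.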